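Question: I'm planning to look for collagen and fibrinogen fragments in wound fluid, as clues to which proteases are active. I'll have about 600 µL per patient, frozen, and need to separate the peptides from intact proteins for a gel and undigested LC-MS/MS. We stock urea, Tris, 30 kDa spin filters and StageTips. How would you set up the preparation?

Best answer: However you do it, you'll be keeping one compartment and assuming that your target is in it. Anything that ends up elsewhere gets scored as missing. People culturing adrenal tumour cells in gel domes face this: organoids form outside the dome, so harvesting just the dome undercounts them.

For you, the compartment is the filtrate, and the overlooked place is the filter unit, where peptides probably stick to proteins or membrane. You would see too few cleavage products and might dismiss a protease that is active.

Your shelf suggests filtering in 6 M urea alone, but that recovers wound peptides poorly. Get some RapiGest or trifluoroacetic acid, since either gives more bands and identifications. Mix 100 µL of fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, including RapiGest at 0.05% final or the acid at 0.1%. After 30 minutes at room temperature, spin through a rinsed filter for 30 minutes at 14,000 g. Wash with 100 µL of buffer and pool, then acidify and desalt for LC-MS/MS. If you do try plain urea and see few bands, re-extract with an additive before drawing conclusions.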